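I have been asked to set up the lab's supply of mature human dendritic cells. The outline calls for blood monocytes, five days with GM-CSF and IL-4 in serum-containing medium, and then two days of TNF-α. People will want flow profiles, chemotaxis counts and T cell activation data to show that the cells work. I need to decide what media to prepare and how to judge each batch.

One bottle of complete medium for the whole week would be convenient, but it would carry IL-4 into the TNF-α step, where it holds maturation back. At 25 ng/mL, I would be giving up at least half the surface CCR7, some of the chemotaxis and roughly a third of the allogeneic CD4 response. Switching to IL-13 is no way out, since that lowers CCR7 too.

I therefore need two media, with a clean break on day five. I will spin the cells out of the first and, because traces of IL-4 could matter, wash them in RPMI. They will then spend 48 hours in the second.

For batch records, I cannot lean on CD83, which moves much less than CCR7, so I will stain for both. Migration counts will each need their own medium-only background subtracted.

I will label the GM-CSF and IL-4 bottle for differentiation and immature controls. The maturation bottle will contain just RPMI, 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α.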